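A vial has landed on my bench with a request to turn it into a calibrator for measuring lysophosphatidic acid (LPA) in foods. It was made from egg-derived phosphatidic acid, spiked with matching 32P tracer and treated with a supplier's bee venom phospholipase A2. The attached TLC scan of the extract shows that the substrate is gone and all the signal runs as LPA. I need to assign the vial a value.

What could this scan miss? Any LPA stripped of phosphate by activity in the venom preparation would now be nonradioactive monoglyceride, with its label discarded in the water layer. Assuming full yield would then inflate every food result. No typical loss is established, so I must measure this batch. I will check for monoglyceride against a standard by neutral-lipid TLC with primuline staining, isolate the LPA on a preparative plate and confirm its purity by staining. The calibrator's value will come from a phosphate assay of that recovered material.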